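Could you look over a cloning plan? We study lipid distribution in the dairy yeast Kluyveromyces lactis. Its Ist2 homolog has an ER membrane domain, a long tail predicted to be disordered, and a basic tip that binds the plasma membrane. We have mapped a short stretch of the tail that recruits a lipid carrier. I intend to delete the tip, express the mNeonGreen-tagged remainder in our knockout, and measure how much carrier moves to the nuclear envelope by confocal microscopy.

Keep that deletion only as a comparison. Saccharomyces Ist2 seems to need its tail anchored at both ends: without the tip it can mislocalize and apparently aggregate, although another plasma membrane anchor rescues it. Your carrier could therefore lose its functional partner. Pilot several fusions of your mapped stretch to a well-behaved ER resident, with a spacer between them. This design is untested. Findings on Ist2 are mixed across labs, and your homolog may differ, so image everything beside full-length protein and an ER marker. Require a nuclear ring without stray puncta before measuring recruitment.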